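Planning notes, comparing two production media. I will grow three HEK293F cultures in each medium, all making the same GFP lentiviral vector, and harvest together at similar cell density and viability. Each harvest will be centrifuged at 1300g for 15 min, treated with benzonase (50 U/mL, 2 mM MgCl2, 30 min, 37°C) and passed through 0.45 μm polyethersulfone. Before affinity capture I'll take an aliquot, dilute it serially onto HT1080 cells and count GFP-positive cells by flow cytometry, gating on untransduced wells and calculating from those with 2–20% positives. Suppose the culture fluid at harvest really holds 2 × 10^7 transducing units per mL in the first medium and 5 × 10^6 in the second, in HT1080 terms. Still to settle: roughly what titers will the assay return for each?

The aliquot is taken after clarification, so the assay will report the harvest titer less whatever is lost in those steps. Could the spin and filter remove enough vector to matter?

Lentiviral particles are about 100–120 nm across. Pelleting them takes tens of thousands of g for an hour or two, or many hours at lower speed, so 1300g for 15 min will bring down cells and large debris while leaving nearly all the vector suspended. The filter's nominal pores are about four times the particle diameter, and polyethersulfone binds little protein. Heavy aggregation or a clogged membrane could cause substantial loss, but nothing about these pre-spun harvests suggests either. Benzonase cannot reach the packaged genome, and 30 min at 37°C is short against a functional half-life of several hours or more.

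As a rough allowance, the steps together might cost 10–30%. Both media get the same handling at similar cell density and viability, so the fractional loss should be similar. It is comparable to ordinary titration scatter and far too small to hide a fourfold difference. The clarification can stay as planned.

Using wells with 2–20% positives keeps most transduced cells to a single event, so titer is cell number at transduction multiplied by the positive fraction, divided by the volume of undiluted sample added. For 10^5 cells, 10% positives would take roughly 0.5–0.7 μL of the first harvest or 2–3 μL of the second, and the dilution series should span both.

The assay should return roughly 1.5–2 × 10^7 transducing units per mL for the first medium and 3.5–5 × 10^6 for the second, with the first about fourfold higher.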